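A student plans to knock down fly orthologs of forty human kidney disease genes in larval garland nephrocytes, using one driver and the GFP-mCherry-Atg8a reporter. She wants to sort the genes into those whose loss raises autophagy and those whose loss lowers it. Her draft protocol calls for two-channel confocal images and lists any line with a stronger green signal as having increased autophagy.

**1. How could her protocol misclassify genes?**

It could swap the categories. In these cells, Tor knockdown induces autophagy but dims GFP, whereas Atg5 or Tsc1 knockdown inhibits autophagy and brightens it. Puncta could also mislead, since the reporter does not mark large autophagosomes here.

**2. What should she do before screening?**

Not every lab gets the same result, so she should image control, Tor knockdown and Atg5 knockdown cells in both channels, checking the direction of GFP and whether puncta follow. Whether or not reporter breakdown explains the dimming, these controls decide her scoring rule.

**3. How should she call hits?**

Using five to ten larvae per genotype and identical settings, she measures whole-cell GFP, averages each larva's three brightest representative cells, and divides by the control mean. If her controls fail to show the inverse pattern, she switches to a readout that tracks them. If they show it, she lists dim lines as candidates for increased autophagy and bright lines for decreased autophagy, and takes the important ones to electron microscopy.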